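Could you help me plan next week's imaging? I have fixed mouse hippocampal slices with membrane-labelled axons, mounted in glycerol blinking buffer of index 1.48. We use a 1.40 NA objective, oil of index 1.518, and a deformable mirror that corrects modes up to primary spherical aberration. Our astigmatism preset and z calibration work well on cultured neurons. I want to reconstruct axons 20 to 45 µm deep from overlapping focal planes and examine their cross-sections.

Your z values come from spot shape, because astigmatism stretches each molecule's image one way above focus and the other way below. At depth, higher-order spherical aberration remains after correction and weakens that stretching, even at index 1.48. Your preset would compress z, and recalibration would not recover the sensitivity. The essential change is to increase astigmatism with depth, keeping the calibration curve constant.

1. Record a reference curve of the width difference, wx − wy, against z near the coverslip.
2. Simulate the point spread function, preferably vectorially, at each depth d. Use the path error W = d[√(ns² − NA²ρ²) − √(ni² − NA²ρ²)], with ns = 1.48, ni = 1.518, NA = 1.40 and ρ the normalized pupil radius. NAρ must stay below ns, as it does here.
3. Refocus and subtract only the modes your mirror corrects. Keep the higher orders, since they cause the loss you are compensating for.
4. Add trial astigmatism amplitudes and fit the spots with your localization software. Tabulate the amplitude that best reproduces the reference at each depth. Another laboratory's values may not suit your optics.
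5. At each site, measure depth, pre-correct spherical aberration and optimize the mirror on blinking molecules, for example with REALM.
6. Add the tabulated astigmatism. Check for perpendicular elongation above and below focus, and confirm that stage steps, scaled for focal shift, give matching z shifts.
7. Record overlapping planes, assign z from the matched curve, correct drift and focal shift, and merge.

Axons should look hollow and coincide between planes. Flat, disconnected slabs suggest inadequate encoding, however sharp they are laterally. Good stitching does not establish absolute diameter accuracy, so verify diameters independently if you need them. Beyond about 50 µm, expect background fluorescence to limit both correction and detection, which more astigmatism cannot fix.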